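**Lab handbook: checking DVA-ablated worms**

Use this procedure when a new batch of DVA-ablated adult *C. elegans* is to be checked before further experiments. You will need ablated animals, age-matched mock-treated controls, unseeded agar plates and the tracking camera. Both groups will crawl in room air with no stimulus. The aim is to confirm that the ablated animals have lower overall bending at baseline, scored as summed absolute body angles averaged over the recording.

Total bending reflects both undulation and turning, so it can stay almost constant when one strengthens as the other weakens. In food-deprived adults crawling forward, this occurs around DVA calcium peaks and partly during gradual oxygen decline, and those experiments call for measuring the two modes separately. This check concerns a sustained baseline reduction, with no alignment to peaks. Total bending detects that reduction, so the standard score is sufficient.

1. Film both groups after the same time off food, so that feeding state does not confound the comparison.
2. Keep forward-crawling frames with reliable midlines, because the groups should be compared during the same behaviour and coils can corrupt the angles.
3. Measure 24 signed angles per frame and sum their absolute values, so that dorsal and ventral bends both count.
4. Average the score within each animal, because successive frames are not independent replicates.
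5. Compare the groups and record the difference with its uncertainty, so that others can assess the batch. If the ablated animals clearly bend less, log the phenotype as confirmed.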